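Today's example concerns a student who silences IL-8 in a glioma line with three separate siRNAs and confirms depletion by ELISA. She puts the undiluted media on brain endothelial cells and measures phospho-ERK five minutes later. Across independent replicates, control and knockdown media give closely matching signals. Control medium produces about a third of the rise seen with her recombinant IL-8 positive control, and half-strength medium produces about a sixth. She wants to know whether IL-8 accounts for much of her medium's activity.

A phospho-ERK signal like this arises from all the ligands in the medium feeding into a pathway with a limited maximum output. When tumour medium pushes that pathway to its ceiling, you can remove most of one ligand and see hardly any change, because what remains is enough. In that case you would dilute until the control response came off its plateau, and compare both media there.

Now look at her controls. Recombinant IL-8 drives these cells much higher than her medium does, and halving the medium roughly halves the rise. She is already on the sloping part of the curve, where losing an important ligand should cost signal. Further dilution would only push her measurements towards background.

So she goes ahead with the ordinary comparison at full strength. She normalises phospho-ERK to total ERK, compares each siRNA with its matched control, and reports the differences with confidence intervals. Provided those intervals exclude a substantial drop, the plain reading is right: IL-8 accounts for little of this medium's effect on ERK under these conditions. She can move on to another candidate.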